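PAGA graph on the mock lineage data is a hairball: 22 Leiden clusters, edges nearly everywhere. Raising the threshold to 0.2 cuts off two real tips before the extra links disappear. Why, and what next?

Most likely the extra links are already in the neighbour graph, and 22 clusters give them many places to show up. PAGA weights measure connections between clusters relative to chance, so a sparsely attached real tip can score below a shortcut between similar branches. No single threshold will then separate them.

Since this is mock data, start by running PAGA on the same neighbour graph with the true segment labels as groups. If that is clean, look at the clustering. If it is still tangled, look upstream. These are the causes I'd consider:

1. The neighbour graph is noisy. Try 10 to 15 PCs, guided by the variance elbow, and 10 to 15 neighbours, using log-normalised variable genes. If the PCs track library size or simulated batch, correct that first. You can also compute a diffusion map and rebuild the neighbours on X_diffmap, which often removes shortcuts.

2. The clustering is too fine. Clusters lying side by side along one branch form triangles of strong links. Lower the resolution until you have about one or two clusters per true segment, checking that both vulnerable tips keep their own.

3. The simulated branches overlap. Some generators, including Splatter's paths mode, let new branches fold back towards earlier ones, especially in trees with many forks. If unrelated segments are close even in the noise-free expression values, increase the number or size of branch-specific changes, or use fewer forks or another simulator, because PAGA cannot separate them. If they only meet after dimension reduction, keep more components.

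Also plot cell numbers along true pseudotime for the two lost tips. If there is a gap where they join their parents, simulate more cells there, since reducing the neighbour count could disconnect them altogether.

Judge each attempt by whether the weakest true edge outweighs the strongest false one, rather than by the layout. If they still overlap and you know the truth is a tree, plot with solid_edges="connectivities_tree", or use Slingshot with the root specified. Check those edges against the truth too, as forcing a tree can retain a strong shortcut.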